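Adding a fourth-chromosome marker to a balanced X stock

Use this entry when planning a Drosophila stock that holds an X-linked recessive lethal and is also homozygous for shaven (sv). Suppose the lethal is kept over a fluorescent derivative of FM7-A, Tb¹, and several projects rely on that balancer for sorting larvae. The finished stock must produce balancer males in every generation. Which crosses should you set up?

1. Treat the derivative as an X;4 translocation. In the parent balancer, Bar and Tubby mark the large piece, Ts(1), while the essential X tip and rDNA lie on an unmarked fourth, Ts(4). Simply backcrossing to sv fails because making sv homozygous excludes Ts(4) and kills the balancer males.

2. Test your stock if switching is costly, since not every laboratory's copy is known to be affected. Cross balancer females to ci gvl ey sv males, then backcross balancer daughters to males of that kind. Ideally, run another balancer alongside to show that you can score the markers.

3. Score about 50 balancer sons, and examine their balancer sisters separately. If roughly half the sons show the recessive markers, use the stock normally. If none do but some sisters do, assume the translocation. Sisters can survive because their normal X supplies the tip.

4. For an affected stock, first try rebalancing the lethal over another X balancer. Replace both fourths with the sv chromosome, allowing a few generations. Selecting against the old balancer's markers is insufficient, because Ts(4) can persist unseen in viable, fertile flies.

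5. If you must have Ts(1) males without Ts(4), cross in Dp(1;f)1187 (BDSC 3940). This X-tip duplication restores viability, but it is another chromosome to follow and does not return rDNA to the balancer. Yield, fertility and stock stability aren't established, so test them in a few vials and keep the parent stock.

6. Wherever you retain the translocation, write both pieces into each cross. Size large crosses from a pilot with the sexes counted separately, because Mendelian ratios are unreliable and females lacking Ts(4) may survive less well.

7. Keep the old balancer for routine larval sorting, where Tubby still identifies the main piece. Unless it passes the test, start the sv stock with a different balancer.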